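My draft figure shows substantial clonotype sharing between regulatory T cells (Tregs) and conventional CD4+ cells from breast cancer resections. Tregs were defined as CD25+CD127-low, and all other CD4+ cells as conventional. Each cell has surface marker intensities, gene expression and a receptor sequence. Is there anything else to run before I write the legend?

Find out which "conventional" cells carry the shared clones. In breast tumors, CD25+CD127+ cells can resemble activated Tregs despite their CD127, so your figure may largely show sharing between two Treg-like populations.

Split the conventional group into CD25-negative and CD25+CD127+ cells. Check the latter's identity by comparing FOXP3, CCR8, LAYN and CTLA4 across all three groups within each tumor. Then redraw all three pairwise overlaps for each patient. If the double-positive cells express that program, describe their sharing separately, and base your claim about conventional cells on the CD25-negative group.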